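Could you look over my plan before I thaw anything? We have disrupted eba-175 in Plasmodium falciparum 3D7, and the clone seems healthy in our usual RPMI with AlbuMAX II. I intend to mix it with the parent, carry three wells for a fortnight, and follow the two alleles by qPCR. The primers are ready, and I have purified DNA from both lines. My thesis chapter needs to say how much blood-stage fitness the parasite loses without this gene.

Run that competition in human serum as well as AlbuMAX, side by side. Losing an invasion ligand can cost almost nothing in AlbuMAX and many times more in serum, so your three wells could agree beautifully and still miss a severe defect.

1. Prepare one batch of RPMI 1640 with HEPES, glutamine and hypoxanthine. Complete part with 0.5% AlbuMAX II and part with 10% non-immune human serum compatible with your red cells. If you can, blend the two equally for a third arm.
2. Reserve enough of each supplement lot to finish, and record whether the serum was heat-inactivated. Give all arms the same erythrocytes and handling.
3. Grow 3D7 and the knockout separately in each medium for two cycles, so that the upset of switching is less likely to enter your estimate.
4. Combine synchronized rings 1:1 in three wells per medium, using 5 mL at 5% hematocrit and 1% parasitemia. Feed daily and dilute regularly to 1%.
5. Collect DNA at mixing and every 48 hours for seven or eight cycles. A struggling line may be almost gone by the fifth.
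6. Calibrate the qPCR on known mixtures of your purified DNA, then measure the knockout fraction p. Omit readings beyond the quantifiable range.
7. Regress ln[p/(1−p)] on cycle number for each well. The cost s is minus the slope. Report it by medium with its standard error, and test the cycle-by-medium interaction.

An intermediate cost in the blend would support a supplement effect. Confirm your result with another serum pool and red cell donor, taking an independent clone or complemented line through both media. If the media agree closely, you can return to AlbuMAX for later work.

The evidence for this effect is narrow, and EBA-175 may not show it, which is what the serum arm will tell you. In the chapter, attach the medium to every estimate, and make no claim about fitness in patients.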